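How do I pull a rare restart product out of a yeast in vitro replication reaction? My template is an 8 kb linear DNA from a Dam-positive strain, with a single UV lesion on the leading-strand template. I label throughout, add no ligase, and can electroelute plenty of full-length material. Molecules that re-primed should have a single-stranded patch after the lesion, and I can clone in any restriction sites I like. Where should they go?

Most people put one site beside the lesion, but that overcounts restart because lagging-strand daughters can remain uncut about 20 nucleotides away. Clone three distinct sites at roughly 20, 55 and 85 nucleotides, which long re-priming gaps still protect. Alongside DpnI, try the first enzyme, the first two, and all three. Skip confirmation by distant cutting, which contaminants also pass. Instead, denature the resistant band in a second dimension and pick the smallest digest leaving stalled and restart strands but no Okazaki smear. Treat these positions as starting points, and expect to lose short gaps.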